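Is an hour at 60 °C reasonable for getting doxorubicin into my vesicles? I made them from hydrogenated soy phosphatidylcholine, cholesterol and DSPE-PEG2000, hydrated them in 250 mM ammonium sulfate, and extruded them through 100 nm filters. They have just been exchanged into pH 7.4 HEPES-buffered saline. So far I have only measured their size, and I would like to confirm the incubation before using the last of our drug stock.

Yes, go ahead at 60 °C. That temperature is a concern with niosomes made from Span 60, cholesterol and Solutol HS-15. Those membranes admit doxorubicin without warming, and heat appears to drain the gradient that holds it inside, so they are better loaded at room temperature in pH 9 Tris.

Your main lipid is hydrogenated soy phosphatidylcholine, which forms a rigid bilayer. It holds an ammonium sulfate gradient well during a normal heated incubation and admits drug slowly when cool. Skipping the bath would probably leave you with more free drug. Keep your neutral buffer too, since doxorubicin degrades faster in alkali.

Add about 1 mg of drug per 10 mg of lipid, cover the tube with foil, and heat it for your planned hour. Cool it, save a portion, and pass the rest through a size-exclusion column. Dissolve the saved portion and the liposome fraction in acidified isopropanol, then read both near 480 nm against matched standards. After correcting for volumes and dilution, percent entrapment is 100 times liposomal drug divided by total drug.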